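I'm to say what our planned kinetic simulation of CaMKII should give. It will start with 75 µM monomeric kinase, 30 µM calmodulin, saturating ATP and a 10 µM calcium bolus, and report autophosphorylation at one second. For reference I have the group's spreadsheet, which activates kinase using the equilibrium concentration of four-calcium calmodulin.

The spreadsheet assumes that loading is instantaneous, although the supply is small and the deadline close. Whenever activity requires several sites to be occupied at once, that risks crediting half-finished molecules as finished. Here the quick N-lobe and sluggish C-lobe are probably seldom full together, especially with calmodulin outnumbering calcium. If I took the spreadsheet as my benchmark, I'd go hunting for a bug in correct code.

My forecast is therefore about a hundredth of the spreadsheet's autophosphorylation, perhaps less. Allowing partly loaded calmodulin to bind wins back severalfold, but the forecast already includes that. Only around 3 µM calmodulin should be on the kinase, mostly with just its C-lobe loaded. I'll follow all nine loading states, free and bound, and test the code by checking that calcium is conserved and that fully loaded forms stay within 2.5 µM.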